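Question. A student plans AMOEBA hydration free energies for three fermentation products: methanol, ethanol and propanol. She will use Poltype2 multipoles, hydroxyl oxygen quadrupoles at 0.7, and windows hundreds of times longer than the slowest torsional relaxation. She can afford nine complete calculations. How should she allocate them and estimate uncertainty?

Model answer. Poor conformational sampling is the obvious worry, but the windows far outlast the slowest torsion.

The plan also relies on an inherited calibration, which can mislead when its subjects change, as when an old calcium indicator's signal norms make healthy neurons look weak with a faster one. That requires a difference between the calibration class and the target. Glucose presents one: scaling leaves its hydration about 4–6 kcal/mol short of the usual, uncertain reference, so dilute glucose needs full quadrupoles. These three solutes, however, are small alcohols, the very class for which the factor was tuned.

She should keep 0.7 and spend all nine calculations on three independent replicates per compound. She should report each mean with an uncertainty from the replicate spread, which bootstrap errors tend to understate.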